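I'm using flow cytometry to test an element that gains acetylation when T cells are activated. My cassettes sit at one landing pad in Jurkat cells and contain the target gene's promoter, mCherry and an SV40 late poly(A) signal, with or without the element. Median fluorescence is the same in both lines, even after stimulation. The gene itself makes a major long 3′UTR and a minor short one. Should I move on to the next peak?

Make two more lines first. Some enhancers increase finished mRNA by helping a weak poly(A) site get cleaved, with transcription unchanged. SV40 is already cleaved almost completely, so mCherry would miss this. In both cassettes, swap it for roughly 100 base pairs spanning your gene's proximal site. Using background-subtracted medians, calculate the with-element to without-element ratio for each ending. A rise confined to the proximal pair points to processing. Few enhancers have been examined this way, so also delete the native element and measure long-isoform and total mRNA in resting and stimulated cells.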